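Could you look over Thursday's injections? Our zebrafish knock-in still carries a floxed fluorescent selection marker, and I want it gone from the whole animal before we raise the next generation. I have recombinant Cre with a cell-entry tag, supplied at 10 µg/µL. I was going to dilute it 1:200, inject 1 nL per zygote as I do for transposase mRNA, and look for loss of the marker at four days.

Dilute it 1:10 instead, on ice that morning, and inject 1 nL into the cell. That delivers 1 ng of TAT-Cre. Your dilution delivers 50 pg, which is unlikely to do anything visible, probably because protein is never replenished whereas mRNA keeps being translated. Even 0.5 ng leaves mostly mosaics, while heavy losses are expected nearer 10 ng. With a ubiquitous reporter, 1 ng leaves roughly two thirds of carriers healthy and fully converted. Your locus may differ, so compare 0.5, 1, 2 and 5 ng and keep the best yield.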